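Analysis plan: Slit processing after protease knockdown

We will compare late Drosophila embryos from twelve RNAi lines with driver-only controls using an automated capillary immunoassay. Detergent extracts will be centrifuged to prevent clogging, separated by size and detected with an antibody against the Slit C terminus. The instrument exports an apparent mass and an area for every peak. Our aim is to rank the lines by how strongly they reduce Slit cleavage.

Each peak arises from protein that dissolved, stayed in the supernatant and bound the antibody. As on a conventional blot, an unextracted fragment gives no signal, so an absent peak will not be scored as blocked cleavage.

Embryo blots differ inexplicably between laboratories, showing the C-terminal product either near 80 kDa without collagenase or near 40 kDa mainly after digestion. We will therefore establish the pattern in our controls before ranking anything.

We will search both regions, allowing for capillary size shifts, and assay the roughly 150 kDa N-terminal product as independent evidence of cutting. An 80 kDa peak should be nearly lost in amontillado mutants.

If neither C-terminal peak appears, we will examine dissociation medium and hot SDS extracts of the pellets before invoking degradation. Dissociated cells will also be incubated with and without collagenase, and both supernatants and pellets assayed. A digestion-specific peak will suggest matrix retention unless the enzyme also generates it from soluble full-length Slit.

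Lines will be ranked by fragment area / (fragment area + full-length area) only if recovery and detection are comparable. Otherwise, results will remain qualitative.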